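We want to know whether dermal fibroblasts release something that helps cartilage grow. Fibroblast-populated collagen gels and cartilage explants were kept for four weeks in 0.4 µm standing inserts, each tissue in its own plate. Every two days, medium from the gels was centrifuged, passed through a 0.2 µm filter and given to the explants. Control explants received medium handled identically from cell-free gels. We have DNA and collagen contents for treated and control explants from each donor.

Start from what the assay counts. Final DNA equals starting DNA, plus the explant's net gain, plus DNA in any cells that arrived from elsewhere. Collagen follows similar bookkeeping.

The last term matters when a fibroblast-containing tissue shares a well with the recipient for weeks. Cells can then reach a neighboring standing insert despite its fine membrane and coat the specimen with matrix. Evidence for this is limited and laboratories' results are mixed, so anyone sharing wells should check their own recipients for a source-specific marker.

Here the tissues occupied different plates, and only filtered medium passed between them. The arrival term is zero, so the ordinary comparison follows.

1. For each donor, calculate d = mean treated content − mean control content. Starting content cancels on average if explants were allocated randomly.
2. Average d across the n donors.
3. Report mean d ± t × s/√n, where s is the standard deviation of the differences and t is the 95% critical value for n − 1 degrees of freedom.

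A clear increase supports an effect of the conditioned medium that requires no contact.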